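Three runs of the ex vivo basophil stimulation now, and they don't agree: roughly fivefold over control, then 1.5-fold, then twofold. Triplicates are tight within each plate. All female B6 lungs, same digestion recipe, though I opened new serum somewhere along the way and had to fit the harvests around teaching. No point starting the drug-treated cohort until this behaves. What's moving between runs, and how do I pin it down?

My first suspect is harvest timing, especially how long tissue or cells waited, followed by the serum. Tight triplicates point to differences between preparations. Compare raw values against your harvest times and serum opening date: rising controls suggest background activation, while falling stimulated values suggest fewer or less responsive basophils.

On a free day, pool two or three lungs and split the digest between old and new serum, plated immediately or after your longest teaching delay. Give each combination unstimulated, stimulated and ionomycin wells, and count live basophils by flow. If the old serum is gone, borrow another lot. If you collect cytokines overnight, try three hours for lower background. That may not help in every lab, so check both.

Then fix the lot, harvest hour, time to plating and stimulation length, and use single-use stimulus aliquots. Once two runs agree, start the cohort, with vehicle and drug mice balanced within every day.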